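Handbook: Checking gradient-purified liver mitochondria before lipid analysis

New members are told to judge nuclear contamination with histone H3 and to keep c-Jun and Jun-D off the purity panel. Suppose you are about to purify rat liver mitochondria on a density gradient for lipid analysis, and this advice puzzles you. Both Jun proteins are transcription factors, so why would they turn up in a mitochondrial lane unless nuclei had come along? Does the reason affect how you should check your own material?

They turn up because, in some cultured human cells, part of each protein resides in mitochondria, where it binds mitochondrial DNA. Crude mitochondrial fractions from those cells show Jun bands without detectable H3. Whether gradient-purified rat liver mitochondria behave this way is unsettled, so assume neither that they contain Jun nor that Jun is a safe nuclear marker for them.

1. Choose H3 as the nuclear marker and omit both Jun proteins. This choice matters most, because a contamination marker has to be absent from the organelle being purified. Chromatin is rich in H3, and mitochondrial DNA is not wrapped in histones.

2. Save nuclear and cytosolic samples as you prepare the mitochondria. You need them to see where each marker goes.

3. Run equal protein from all three, up to 21 µg per lane, on 10% SDS-PAGE and transfer to PVDF. Equal loading keeps an underloaded lane from looking clean.

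4. Begin with anti-H3 at 1:5,000 and anti-VDAC1 at 1:1,000. VDAC1 shows that the material you collected contains mitochondria. Expect it only in that lane, with H3 only in the nuclear lane.

5. Confirm that the nuclear H3 band is strong. Otherwise, an empty mitochondrial lane could simply reflect failed detection.

6. Treat clear H3 in the mitochondrial lane as chromatin carryover. The first things to try are another spin or gentler homogenization, followed by a fresh blot to see whether they helped.

7. Use an independent method before claiming that Jun resides in these mitochondria, since H3 does not reveal leakage of soluble nuclear proteins. One option is immunogold electron microscopy of cryosections, counting mitochondrial relative to cytoplasmic labeling in about 50 or more images per factor against a secondary-only control. Lipid work does not require this step.

8. Send every VDAC1-positive, H3-negative preparation for lipid extraction, including any in which a colleague detects Jun.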